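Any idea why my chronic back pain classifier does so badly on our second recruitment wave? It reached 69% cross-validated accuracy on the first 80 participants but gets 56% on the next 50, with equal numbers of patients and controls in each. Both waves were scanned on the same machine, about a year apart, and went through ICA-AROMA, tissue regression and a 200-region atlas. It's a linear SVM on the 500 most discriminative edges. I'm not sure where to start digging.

My best bet is that the 69% was optimistic, especially if you picked the 500 edges using all 80 participants before cross-validating. The drop could also be sampling noise, since 56% on 50 people has a 95% interval of roughly 42% to 69%.

I'd dig in this order:

1. Check for leakage. Put edge selection and scaling inside each training fold, tune C in an inner loop, and keep each person's scans together. If wave one falls to the mid-50s, you have your explanation.
2. Look for confounds. Compare motion, age, sex, medication and pain severity across groups and waves. If motion and demographics alone classify wave one nearly as well, regress them out, fitting on training data only.
3. Test for a wave effect by training a classifier to distinguish the two sets of controls. If it succeeds, check scanner upgrades and software versions, and reprocess everyone identically. A decent wave-two AUC with most predictions in one class also suggests a shift, which ComBat may help.

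If nothing turns up, pool all 130 and run repeated nested cross-validation, with 1,000 label permutations within wave. Ridge logistic regression on tangent-space connectivity is a good alternative that avoids unstable edge selection. Still report the 56% as your independent test, since anything tuned from here is exploratory.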